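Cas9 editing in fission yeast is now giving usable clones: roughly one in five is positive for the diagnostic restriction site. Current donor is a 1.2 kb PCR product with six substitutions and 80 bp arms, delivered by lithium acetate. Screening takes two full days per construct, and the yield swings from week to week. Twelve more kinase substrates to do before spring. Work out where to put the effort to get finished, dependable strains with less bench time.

Put the effort into screening and consistent cells. One in five is workable, since sixteen colonies give about a 97% chance of at least one positive.

1. Replace the digest with allele-specific colony PCR, with the primer's 3′ end on changed bases and its partner outside the donor. Using a multichannel and 96-well plates, you can screen four constructs in a day.
2. Make sure each donor destroys the PAM or seed, and cut near the middle of the substitutions. Extend the arms to 300 to 500 bp when ordering the twelve, and use two guides for widely spread sites, since partial incorporation is common.
3. Standardise the transformation with cells at about OD 0.5, fresh PEG, and fixed DNA amounts, around 1 µg of donor. Frozen batches of nitrogen-starved, G1-arrested competent cells are worth trying. Include a previously successful guide and donor each time to distinguish bad cells from bad guides.
4. Pick small colonies as well, because large, early ones have often escaped cutting.
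5. Sequence the whole region in three or four positives, since the diagnostic site confirms only one position. Lose the Cas9 plasmid and freeze two independent clones.

Run three batches of four. If a construct fails twice, change the guide, or for a nonessential gene, replace the region with ura4 and swap in the donor on 5-FOA.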